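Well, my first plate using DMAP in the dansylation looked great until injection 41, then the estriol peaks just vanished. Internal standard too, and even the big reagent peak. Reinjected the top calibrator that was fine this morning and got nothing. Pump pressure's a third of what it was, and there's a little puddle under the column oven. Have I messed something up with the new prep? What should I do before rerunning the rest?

You have an LC leak, probably at the column inlet fitting. The puddle, low pressure and dead calibrator all point there, and your prep is very unlikely to be responsible.

Stop the flow, cap and chill the plate, and let the oven cool. Dry the fittings, then pump slowly and find the leak with a tissue. Reseat the tubing fully, replacing any damaged ferrule or tubing. Check the pressure log too, because a rise before the drop suggests a blockage forced the fitting. If so, replace the guard or inline filter and spin the plate before reinjecting.

Once pressure is normal, equilibrate and run a blank and the top calibrator. If area and retention match this morning's, rerun from the last passing QC with fresh calibration injections, since the leak may have started before injection 41.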